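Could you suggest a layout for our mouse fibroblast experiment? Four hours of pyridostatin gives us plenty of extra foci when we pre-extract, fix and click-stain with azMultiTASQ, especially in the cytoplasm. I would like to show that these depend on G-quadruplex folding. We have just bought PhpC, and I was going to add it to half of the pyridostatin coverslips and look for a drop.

Include PhpC-only coverslips, because with this staining PhpC itself can raise counts, severalfold in the cytoplasm, and hide your drop. Evidence is limited, so measure this in your fibroblasts. Run vehicle (V), pyridostatin (L), PhpC (P) and both (PL), adding 20 µM PhpC an hour before the ligand. For each compartment and independent experiment, calculate R = (PL/P)/(L/V), then test log R against zero. Suppression requires L/V clearly above one and R below one. Since higher baselines shrink ratios anyway, confirm that PL − P is less than L − V and that foci remain separable.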